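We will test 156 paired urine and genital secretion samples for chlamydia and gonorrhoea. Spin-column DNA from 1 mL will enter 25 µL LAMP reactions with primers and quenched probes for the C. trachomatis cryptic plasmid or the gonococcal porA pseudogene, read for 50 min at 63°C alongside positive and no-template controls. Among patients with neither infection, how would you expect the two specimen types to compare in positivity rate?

Let's imagine that uninfected patients come up positive while our positive and no-template controls behave perfectly. Working backwards, what was in their tubes that the controls lacked? The obvious answer is DNA from the patient and their resident microbes. Genital secretions usually carry more of both than urine, so cross-reaction could give us an excess of positives there.

For that to happen, another organism must match several primer sites in the right order and spacing, then generate a probe signal. The cryptic plasmid has no close counterpart in ordinary genital flora, and commensal Neisseria generally lack porA. The meningococcus does carry a related porA gene, but its sequence differs and it is uncommon at these sites. We would need both carriage and primers that fail to discriminate, which is unlikely to produce a pattern across 156 pairs. LAMP can also amplify nonspecifically during a long run, but probe detection is much less prone to scoring those products than a general DNA dye or turbidity.

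The other step our controls can't see is extraction, where a strongly positive specimen could contaminate its neighbour while the no-template tube stays clean. With individually capped spin columns and reaction tubes left sealed after amplification, we would expect this to be sporadic at worst. It would need to recur mainly in one specimen type to change the comparison, and an extraction blank would help reveal it.

So among patients with neither infection, we expect positivity to be zero or very close to it in both urine and genital secretions, with no meaningful difference between them. The richer flora of secretions doesn't supply either target. An isolated positive would call for re-extraction and testing against an independent target.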